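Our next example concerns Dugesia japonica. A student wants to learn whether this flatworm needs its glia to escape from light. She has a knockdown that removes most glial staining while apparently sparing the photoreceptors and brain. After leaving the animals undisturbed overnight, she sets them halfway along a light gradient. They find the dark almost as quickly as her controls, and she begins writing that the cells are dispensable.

The customary test uses rested animals, and rest can conceal the cost of losing glia. She should measure both groups, shake them at 50 to 100 rpm under direct light for 20 minutes, and immediately measure again, counting worms that never arrive. A momentary jolt may be insufficient. If knockdowns lose more ground than controls between the two runs, sustained stimulation has uncovered a defect. Evidence is sparse and settings may not transfer between species, so she must first find a level that leaves her own controls navigating normally.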